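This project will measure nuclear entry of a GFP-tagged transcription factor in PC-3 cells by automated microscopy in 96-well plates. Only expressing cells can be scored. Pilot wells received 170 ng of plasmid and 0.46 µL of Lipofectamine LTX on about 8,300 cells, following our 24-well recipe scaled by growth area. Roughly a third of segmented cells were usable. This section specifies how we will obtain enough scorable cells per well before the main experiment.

The primary comparison will be among 170, 85, 42, 17 and 8 ng of plasmid, in triplicate, with lipid fixed at 0.46 µL and no filler DNA. The series runs downward because PC-3 takes up plasmid readily and mounts an interferon response to it. Raising the dose could therefore reduce expression, whereas about a tenth of it may substantially increase the scorable fraction. Filler would restore the foreign DNA load.

At 24 and 48 hours, we will calculate positive fraction, median intensity and viable count for each well, setting the fluorescence threshold on lipid-only wells. The selection endpoint will be:

Scorable cells = viable cells × positive fraction.

We will adopt the smallest dose on the plateau of this endpoint, provided that cells remain bright enough to score.

Interferon lambda will be assayed by ELISA in supernatants from all doses and the lipid-only wells. A decline will support an immune explanation without proving it, because the lipid-to-DNA ratio also changes. These amounts are extrapolated from a different format and construct, so a second plate will confirm the choice.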